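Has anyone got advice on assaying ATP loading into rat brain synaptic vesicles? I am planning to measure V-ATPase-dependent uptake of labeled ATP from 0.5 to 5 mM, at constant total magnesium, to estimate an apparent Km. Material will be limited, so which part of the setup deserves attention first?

Titrate chloride at your lowest and highest ATP, using 0, 2, 5, 10, 20, 50 and 100 mM in triplicate, minus matched 1 µM concanamycin B blanks. The reason comes from bovine chromaffin vesicles, where increasing ATP pushes the best chloride from about 5 to 20 mM, and uptake crashes beyond it without a matching loss of potential. Yours may differ. Balance with acetate and regenerate with creatine kinase, since phosphoenolpyruvate and millimolar sulfate or phosphate inhibit there. If either curve stays near background, troubleshoot and repeat. Use one chloride level if it nearly maximizes both curves, and otherwise tune it for every ATP concentration.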